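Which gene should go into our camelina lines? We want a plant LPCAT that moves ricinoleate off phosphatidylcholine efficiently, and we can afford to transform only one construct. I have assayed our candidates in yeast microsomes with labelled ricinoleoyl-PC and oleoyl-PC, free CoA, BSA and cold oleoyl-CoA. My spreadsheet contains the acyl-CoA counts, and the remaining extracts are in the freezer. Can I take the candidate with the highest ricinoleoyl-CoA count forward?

Get the chloroform phases out of the freezer before choosing, because they hold nearly all the ricinoleate your enzymes transferred. Yeast thioesterases cleave ricinoleoyl-CoA roughly five times faster than oleoyl-CoA without BSA. Adding BSA shelters the oleoyl ester but does little for the ricinoleoyl ester, and cold oleoyl-CoA will not save it. Your ranking rests on leftover traces and could discard the best gene.

Run those phases on TLC and count free ricinoleic and oleic acids separately. Make sure your acyl-CoA measurement included the denatured BSA, where most of that product sits. Then calculate, for each candidate and acyl group:

transfer = (acyl-CoA dpm + free acid dpm − empty-vector dpm in both pools) / specific radioactivity

Repeat the leading candidates with the CoA scavenger DTNB in excess over free thiols. Both products should almost vanish, whereas CoA-independent phospholipase release would persist. Leaving out CoA is a poor substitute, since hydrolysis of the cold oleoyl-CoA supplies more.

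Choose using the summed transfer and its ricinoleate-to-oleate ratio. Performance in seeds will still need testing.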